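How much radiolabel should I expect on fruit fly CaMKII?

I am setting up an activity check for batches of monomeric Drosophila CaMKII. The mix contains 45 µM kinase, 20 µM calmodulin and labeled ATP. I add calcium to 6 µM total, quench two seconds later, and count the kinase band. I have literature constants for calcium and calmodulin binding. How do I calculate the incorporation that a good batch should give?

Use a kinetic model of calcium loading, or you may discard good batches. It is tempting to get four-calcium calmodulin from an equilibrium formula and treat it as the sole activator. With so little calcium and time, that can set your benchmark 100 times too high or worse. The sole-activator assumption actually costs a factor of three or four, but the equilibrium assumption swamps it, probably because the ions are really scattered among partly filled molecules.

In an ODE solver, give each lobe zero, one or two ions, and let all nine resulting states bind kinase and continue loading. Subtract every bound ion from your 6 µM supply, and keep the affinities consistent around each binding cycle. Have occupied subunits pair and phosphorylate at roughly 1 per second with full calmodulin, or a tenth to a twentieth of that with one full lobe. Convert the two-second yield to counts using sample volume, specific activity and counting efficiency.

These factors are unvalidated model estimates, and fly constants may differ, so test the prediction against a trusted batch.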